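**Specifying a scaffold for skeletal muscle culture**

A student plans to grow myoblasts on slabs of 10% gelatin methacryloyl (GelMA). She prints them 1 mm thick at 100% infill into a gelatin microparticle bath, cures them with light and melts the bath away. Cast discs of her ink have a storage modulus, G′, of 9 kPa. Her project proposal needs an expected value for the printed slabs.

She should expect hundreds of pascals. Divide the cast G′ by 15–20, which gives 0.45–0.6 kPa, and report roughly 0.5 kPa as an order-of-magnitude estimate. The slabs may be softer still.

Allowing for slight dilution and a few voids would suggest about 3 kPa, which is far too high. Infill describes only the nozzle's path. Bath particles probably become trapped in the ink and melt out, leaving pores throughout an apparently solid slab. The loss can outweigh differences in supplier or degree of functionalization.

The divisor rests on narrow evidence, so she should replace it with her own. She can prepare three independent print batches with matching castings, remove the bath and punch 8 mm discs. Both groups should be tested between sandpaper-faced parallel plates at 37 °C, 1% strain and 0.1 rad/s.

As a check, she should soak spare discs in culture medium for a day at 37 °C, then divide wet mass by freeze-dried mass. Roughly doubled swelling in the prints is consistent with severe softening, although it cannot supply a modulus.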